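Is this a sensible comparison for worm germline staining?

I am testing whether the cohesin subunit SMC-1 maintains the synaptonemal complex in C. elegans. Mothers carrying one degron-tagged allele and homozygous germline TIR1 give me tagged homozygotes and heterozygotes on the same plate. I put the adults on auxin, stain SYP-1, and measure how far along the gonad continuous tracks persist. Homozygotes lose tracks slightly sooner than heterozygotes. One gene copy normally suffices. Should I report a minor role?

You cannot call it minor yet, because auxin destroys SMC-1 in both groups. Haplosufficiency means that one allele supplies enough protein to build a sound structure. It does not show that a structure built from two alleles' products survives losing one of them. Your heterozygotes could have something like half the full defect, which your comparison would subtract away.

Set up parallel crosses to obtain each tagged genotype without TIR1, and expose all of them to auxin. Compare homozygotes with their TIR1-free counterparts for the full effect. Do the same for heterozygotes, and report them as a partial-loss group. Add untagged TIR1 worms on auxin for toxicity and untreated null/+ worms for dosage. These should agree with the TIR1-free controls.

Verify that the nuclei you score had assembled tracks before treatment. Measure about 30 gonads per group, one per worm, and use Mann-Whitney tests.

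The supporting evidence concerns fly oocyte cohesin, and other groups' findings are mixed. Let your own heterozygote comparison establish whether the untagged allele protects worms.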